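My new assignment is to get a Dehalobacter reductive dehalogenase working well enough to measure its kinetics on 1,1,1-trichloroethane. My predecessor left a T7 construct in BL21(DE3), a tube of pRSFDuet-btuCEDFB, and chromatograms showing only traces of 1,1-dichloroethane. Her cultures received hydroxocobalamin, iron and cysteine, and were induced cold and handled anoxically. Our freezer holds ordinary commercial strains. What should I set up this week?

Pushing expression harder may only give me more inactive protein. I'll reclone under trc and use DH5α, which can beat BL21(DE3) substantially even with native B12 uptake. The uptake plasmid goes in too. Despite its T7 promoters and the missing polymerase, it can roughly double cobalt loading and activity, perhaps through background transcription. I'll keep her culture conditions. Since this may not hold for every enzyme, I'll compare hosts carrying identical plasmids, include an empty helper control, and judge by dichloroethane formed per amount of cells.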